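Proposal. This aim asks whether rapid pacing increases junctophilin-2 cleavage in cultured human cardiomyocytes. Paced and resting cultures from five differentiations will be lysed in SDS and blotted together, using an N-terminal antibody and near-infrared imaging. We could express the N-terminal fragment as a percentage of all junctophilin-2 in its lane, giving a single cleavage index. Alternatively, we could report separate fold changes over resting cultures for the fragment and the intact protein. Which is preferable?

Review. The index pools readings from unlike molecules as though they were in the same units. Unless each molecule contributes equally, the resulting percentage reflects the probe's preferences as well as the sample's composition.

An N-terminal junctophilin-2 antibody can show short fragments much more readily than large forms, for reasons not yet known. If yours does, modest cleavage could look like destruction of most of the protein. Good imaging would faithfully record that distortion.

Please use the separate fold changes. Each compares a band with itself, so its detection efficiency drops out, and that is enough for your question. Stay within the linear range and normalise to total protein. Two denatured forms may carry the same complete epitope yet blot very differently, so a percentage needs support from outside the antibody. If you later want one, stain and blot matched calpain digests of purified protein. Estimate moles as Coomassie intensity over calculated mass, work out each form's blot signal per mole, and check those factors in spiked, denatured lysate before dividing your intensities by them.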